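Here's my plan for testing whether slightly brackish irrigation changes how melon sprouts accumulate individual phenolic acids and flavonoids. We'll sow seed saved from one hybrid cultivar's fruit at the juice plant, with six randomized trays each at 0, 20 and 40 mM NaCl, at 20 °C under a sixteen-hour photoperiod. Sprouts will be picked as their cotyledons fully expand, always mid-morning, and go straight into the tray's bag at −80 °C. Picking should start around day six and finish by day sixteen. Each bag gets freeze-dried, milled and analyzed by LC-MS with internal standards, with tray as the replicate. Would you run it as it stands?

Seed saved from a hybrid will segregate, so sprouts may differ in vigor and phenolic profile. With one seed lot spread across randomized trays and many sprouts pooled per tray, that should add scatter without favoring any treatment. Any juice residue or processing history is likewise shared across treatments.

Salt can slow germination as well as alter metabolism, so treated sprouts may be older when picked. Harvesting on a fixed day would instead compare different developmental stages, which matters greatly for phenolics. But does matching the stage also match the chemistry? Each bag would mix sprouts up to ten days apart in age, in proportions that salt may shift.

The size of that problem cannot be worked out from the plan. Limited experimental evidence indicates that melon sprouts reaching full expansion a week apart can differ in individual phenolics more than these salt treatments do, with late ones tending to be richer in hydroxycinnamic acids and poorer in flavonoids. Salt can also raise a compound in one cohort and barely affect it in the other.

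Recording picking dates and adjusting for each tray's mean day might seem enough. However, that mean is itself affected by salt, and one measurement of mixed powder cannot recover two different responses. The separation has to happen at picking.

Give each tray an early and a late bag, fixing the boundary beforehand from a trial germination of about 200 seeds. Sow enough for the smaller cohort to yield roughly 0.1 g dry, then freeze-dry, weigh and analyze the bags separately. Model salt, cohort and their interaction, with tray as a random effect because its two bags are related. With that change the experiment can go ahead, reporting salt effects within each cohort alongside the cohort shares.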